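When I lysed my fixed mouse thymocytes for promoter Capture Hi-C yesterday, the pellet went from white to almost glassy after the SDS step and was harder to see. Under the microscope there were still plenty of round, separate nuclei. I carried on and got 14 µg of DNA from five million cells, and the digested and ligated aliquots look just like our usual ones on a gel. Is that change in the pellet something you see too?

Yes, that change is normal, and your prep sounds fine. SDS strips away residual cytoplasm and proteins that were not crosslinked, and the nuclei swell a little, so the pellet scatters less light and turns translucent. Thymocytes are small, which makes their pellet particularly easy to lose sight of.

Your checks are the ones that matter. Round, separate nuclei show that they survived the treatment, whereas damaged ones tend to give a stringy, viscous suspension with clumps. Five million mouse cells contain about 30 µg of DNA, so 14 µg is a reasonable recovery after the washes, test aliquots and extraction. With the digest and ligation also looking as usual, I would carry on with shearing, biotin pull-down and library preparation, keeping your normal number of PCR cycles for that input.

The only practical risk with a glassy pellet is aspirating it. Next time, use low-binding tubes and spin with the hinge facing outwards so that you know where it will sit. Look for it against a dark background, and remove the supernatant with a pipette from the opposite side, leaving 20 to 50 µl behind. If you are ever unsure, keep the supernatant until you have seen nuclei in the resuspended sample. There is no need to change your fixation or SDS conditions.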